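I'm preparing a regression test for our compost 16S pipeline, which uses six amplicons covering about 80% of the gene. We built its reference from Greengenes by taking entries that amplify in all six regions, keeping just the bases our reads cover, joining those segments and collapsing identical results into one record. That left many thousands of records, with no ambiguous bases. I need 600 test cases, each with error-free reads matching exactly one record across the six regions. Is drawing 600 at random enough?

Yes, drawing 600 without replacement is enough. A much larger draw is needed when the targets are full-length entries in an unclustered database. Many of those differ only at positions the assay never reads, so a panel like yours may single out just two in five. You, however, collapsed the records after cutting them down to the sequenced bases. Every remaining record differs from every other somewhere in your reads, which makes the unique fraction 1 by construction.

You can set up the test in the usual way.

1. Freeze the reference version and record a random seed, so that later runs use the same cases.
2. Select 600 different records. No surplus is needed to replace ambiguous ones.
3. Generate error-free reads from all six segments of each record, using the same read lengths and boundaries that you used to build the reference. Add primer sequences if the pipeline expects to sort and trim raw reads.
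4. Run each case separately against the complete reference, letting the pipeline assign reads to regions and fit one abundance vector to all six together. Two records may share an individual segment, so score the joint result.
5. Require the source record to be returned in every case, with essentially all of the abundance. Treat a miss or a tie as something to debug, looking first at trimming, segment order and any tolerance that ignores single-base differences.
6. Save the inputs and expected outputs, and rerun them whenever the code changes.

In the test description, say that the unit being recovered is a record in your collapsed reference, which may represent several original Greengenes accessions. That is the unit you asked to test, so a target of 600 correct answers out of 600 is appropriate.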